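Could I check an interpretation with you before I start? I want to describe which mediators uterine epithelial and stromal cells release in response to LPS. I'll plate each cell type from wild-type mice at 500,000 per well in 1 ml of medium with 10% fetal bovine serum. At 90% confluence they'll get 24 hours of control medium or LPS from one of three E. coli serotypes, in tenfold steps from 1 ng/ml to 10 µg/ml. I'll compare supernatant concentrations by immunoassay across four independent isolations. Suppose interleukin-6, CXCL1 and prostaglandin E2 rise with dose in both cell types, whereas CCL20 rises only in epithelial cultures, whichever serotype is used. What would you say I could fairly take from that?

The first thing I'd ask is whether LPS could be killing cells, so that the supernatant reflects leakage or changing cell numbers. For leakage to explain this, the cells would need substantial stores of these mediators, yet interleukin-6 and the chemokines are largely made on induction, and prostaglandin E2 is synthesised on demand. Losing cells would tend to lower output. Extra growth cannot contribute much either, since the cultures start at 90% confluence and have only a day. LPS alone is also generally well tolerated by such cells in serum. Some damage at 10 µg/ml might bend the top of the curve, but it is an unlikely explanation for a graded rise across doses and serotypes.

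Next I'd wonder whether the stromal CCL20 result is a false negative. Those same cultures increase three other mediators, so they are alive and responsive, and the epithelial supernatants show that the assay works in this medium. A small stromal response below the detection limit remains possible, but it would leave the contrast between cell types intact.

Finally, unless the LPS is ultrapure, it may contain lipoproteins that contribute at the highest doses. Agreement among serotypes would not exclude a shared contaminant, but this matters mainly for naming the receptor, which you aren't trying to do. Responses at the low nanogram doses would make it a minor concern.

I think you could fairly say that both uterine epithelial and stromal cultures respond to E. coli LPS with dose-dependent release of interleukin-6, CXCL1 and prostaglandin E2, while a detectable CCL20 increase is confined to epithelial cultures at 24 hours. The pattern holds across all three serotypes tested. I'd describe each response against its own control, since equal seeding need not give equal final cell numbers for comparing absolute output.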